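Whenever recovery depends on a property that varies within the target, the material collected is both less than the whole and different from it.

In a migration assay, cells crawl through a porous membrane and are counted on its underside. During long assays, some cross and then fall into the well. The count therefore understates crossing and favours cells that hold on firmly.

In purifying neutrophils from mouse blood, other cell types are pulled out and discarded. Yield suffers when many neutrophils bear platelets, probably because these aggregates are pulled out too. In both cases, attachment appears to decide who gets counted.

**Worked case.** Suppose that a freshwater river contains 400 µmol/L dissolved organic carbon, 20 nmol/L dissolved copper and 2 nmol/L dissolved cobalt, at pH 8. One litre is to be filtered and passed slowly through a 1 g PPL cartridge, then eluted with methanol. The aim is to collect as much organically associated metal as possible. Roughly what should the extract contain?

This procedure also collects by attachment, so it will miss whichever members of the mixture prefer to stay in the liquid. Those are the charged ligands, the majority at pH 8. They leave like the fallen cells, taking their metals along as platelets probably take neutrophils. Expect only about a tenth of the carbon and a few percent of each metal. Reading this as the river's entire organic pool would badly understate it.

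A fallen cell can be counted where it lands, but an escaped ligand is still unconcentrated, so retention itself must improve. Acidifying fresh water to pH 2 achieves this, at a smaller cost in dissociated complexes. The net gain equals the carbon yield ratio multiplied by the fold change in metal per carbon, a factor particular to each element. For copper it is about 4 × 0.5 = 2, and for cobalt about 4 × 1 = 4.

Therefore adjust the filtrate to pH 2 with trace-metal-grade HCl, and condition the cartridge with methanol followed by 0.01 M HCl. Allowing for recoveries of only 5–12% even then, plan on roughly 1–2.4 nmol of copper and a tenth as much cobalt.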